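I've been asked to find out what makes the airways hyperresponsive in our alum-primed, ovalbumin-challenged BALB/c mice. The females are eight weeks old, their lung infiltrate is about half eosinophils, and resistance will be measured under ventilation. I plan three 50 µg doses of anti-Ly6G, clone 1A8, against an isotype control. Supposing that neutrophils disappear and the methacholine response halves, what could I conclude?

Most people would ask about losing monocytes, but that is a problem with anti-Gr-1, and 1A8 spares them.

What bothers me is that a single marker decides which cells get removed, in a tissue crowded with another cell type. A marker is only known to be exclusive among the cells that someone examined. Elsewhere it can catch strangers, whose work is then credited to the intended cells. Cytometrists meet this when they count innate lymphoid cells with a Rorc reporter: T cells carry it too, and those showing little receptor slip in and swell the count.

My strangers would be eosinophils. If they go too, the improvement might be due to their loss, and I'd overstate what neutrophils do.

So I can't treat 1A8 as neutrophil-specific here. Many eosinophils in such lungs can express Ly6G, and their numbers can fall with treatment, probably through direct depletion. I'll take absolute counts in both groups, gating eosinophils as CD11b-positive, Siglec-F-positive, CD11c-low cells without using Ly6G. If they fall, I'll add anti-CCR3 with its own isotype, checking that it spares neutrophils and removes at least as many eosinophils. Should that leave resistance unchanged, neutrophils are supported. Should it also help, their role remains unresolved.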